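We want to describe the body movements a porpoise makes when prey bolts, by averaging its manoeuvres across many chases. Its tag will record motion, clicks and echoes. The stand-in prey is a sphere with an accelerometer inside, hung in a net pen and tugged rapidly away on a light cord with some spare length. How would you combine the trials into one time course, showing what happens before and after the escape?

An average like that inherits the faults of whichever event you align on. With spare length in a linkage, the first event that instruments pick up can come before anything the subject senses. Aligning there shifts the whole response later, and smears it if the gap varies.

Your sphere will register the cord coming taut and turning it, while its echo stays almost unchanged. For perhaps 100 ms, the porpoise will probably still be making an ordinary approach. You could mistake that stretch for hesitation, and a blurred average for a leisurely manoeuvre.

Align the chases on the animal's echoes. For each, make an echogram showing target range click by click, and mark the tip of the V, where range switches from shrinking to growing. Call that zero, cut the motion records around it, and average them, omitting chases with indistinct tips. From the sphere's accelerometer take the vigour of each tug, as gravity-free root-mean-square acceleration over 500 ms from the first transient, so that you can group comparable escapes.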